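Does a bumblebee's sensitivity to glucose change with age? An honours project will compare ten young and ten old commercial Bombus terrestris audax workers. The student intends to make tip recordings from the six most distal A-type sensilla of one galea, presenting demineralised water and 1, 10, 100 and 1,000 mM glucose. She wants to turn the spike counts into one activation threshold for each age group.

Each count includes spikes evoked by the water as well as by the glucose dissolved in it.

**1. Why are the six sensilla not interchangeable replicates?**

In these workers, sensilla 4–6 fire more to plain water than sensilla 1–3. In practice, spike sorting does not separate that firing from the main sugar neuron's, so pooling mixes unequal backgrounds into the glucose response.

**2. Why not subtract each sensillum's water count?**

Subtraction, like a position term in the model, assumes that the background is the same in every solution. Yet lactose, xylose and mannose above about 10 mM shut the water firing down. Whether it stays constant in a stimulating sugar is unsettled.

**3. How should she obtain her two thresholds?**

She should use only sensilla 1–3 in every bee, making 2 s contacts at least 3 min apart. After filtering at 300–2500 Hz, she counts spikes 0.1–1.1 s after the contact artefact and fits a mixed model with bee as a random effect. Quieter sensilla are not necessarily silent, so each age group's threshold is the lowest concentration significantly exceeding its own water response (post hoc p<0.05).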